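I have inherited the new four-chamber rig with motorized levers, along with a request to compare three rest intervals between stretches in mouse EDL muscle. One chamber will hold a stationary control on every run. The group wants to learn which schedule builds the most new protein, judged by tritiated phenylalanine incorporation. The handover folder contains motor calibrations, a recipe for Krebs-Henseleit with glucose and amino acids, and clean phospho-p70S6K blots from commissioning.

What do those blots actually establish? They show that the levers deliver a stimulus the muscle senses. They leave open whether translation can increase in that solution. Supplemented Krebs-Henseleit can give an mTOR response with no measurable gain in synthesis, and better motors will not change that. I could end up calling all three schedules ineffective because of what I put in the reservoir.

I will therefore fill every chamber with DMEM containing 25 mM glucose, keep it gassed at 37 °C, and exchange it every half hour. Adding leucine to the old recipe is tempting, but nobody has pinned down which DMEM component matters.

Since this advice rests on a single group's work, my first runs will just compare rest against 90 minutes of intermittent 15% stretch. The closing half hour gets 2.7 mM phenylalanine with tracer at 10 µCi/mL. I will divide cpm per mg protein by medium cpm per nmol phenylalanine, then by 0.5 hours. Once that rate rises with stretch, I can compare schedules and collect fresh blots in DMEM.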